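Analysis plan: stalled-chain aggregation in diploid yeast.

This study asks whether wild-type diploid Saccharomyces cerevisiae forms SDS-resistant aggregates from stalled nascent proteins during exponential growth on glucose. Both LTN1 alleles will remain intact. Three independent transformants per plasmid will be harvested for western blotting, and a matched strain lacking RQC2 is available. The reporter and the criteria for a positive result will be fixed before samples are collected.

The reporter will be HA-tagged, lysine-free Protein A ZZ, followed without a stop by a hammerhead ribozyme and in-frame GFP. Lysine-free GFP stalled at rare arginine codons is rejected because it accumulates poorly and can carry CAT tails without showing aggregates in plain extracts, risking a false negative.

Carrier abundance will be assessed first. Versions with and without lysines, each terminating before the ribozyme, must give similar bands. If the lysine-free band is much weaker, the carrier will be reconsidered before any negative result is interpreted.

Lysates will be cleared at 1,000 g for five minutes, boiled in SDS and blotted with the stacking gel attached. Signal just above the monomer will be recorded as tailing. A positive aggregation call requires a much slower smear, and both signals must be absent without RQC2. Discrete full-length fusion will be excluded. The lysine-containing stalled chain is expected to be largely degraded.

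Support for this design is qualitative and does not distinguish carrier from stall effects, so any modification will be piloted.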